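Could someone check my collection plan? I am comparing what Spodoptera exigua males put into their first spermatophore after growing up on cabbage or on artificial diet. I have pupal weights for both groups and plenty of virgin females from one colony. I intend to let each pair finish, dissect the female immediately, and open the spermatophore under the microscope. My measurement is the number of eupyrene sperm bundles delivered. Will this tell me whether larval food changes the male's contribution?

Yes, go ahead with dissection.

It would be a poor choice if you were assigning proteins to the male, because female secretions can stay with a spermatophore through rinsing. For that purpose, you would part the moths after five minutes of coupling and let him complete it externally, which S. exigua males do. Protein cleavage can occur even then, apparently through his own proteases.

You, however, are counting sperm bundles. A virgin female has none to add, so everything you count came from her one partner. A full mating also measures actual delivery, which is what you want.

1. Pair virgins during the dark period, keeping adult ages the same across diets and assigning females at random.
2. Watch the pairs and record when each couples and separates. Leave them undisturbed in between.
3. Chill the female as soon as they part, and dissect her straight away. This timing matters most, because bundles come apart and sperm leave for storage, both of which lower your count.
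4. Lift out the bursa copulatrix in insect saline and free the spermatophore without puncturing it. Record any matings that produced none, and exclude specimens you tear.
5. Open it in a drop of saline on a coded slide and gently spread all the contents. Vigorous pipetting can break bundles.
6. Count every bundle without knowing the male's diet. If you must subsample, multiply the mean count per aliquot by the total volume divided by the aliquot volume.
7. Compare diets with each male as one replicate. Include pupal weight in a second analysis if you want to know whether body size accounts for a difference.

Practice on a few spare pairs to confirm that bundles are still distinct at your dissection time, then hold that delay constant for both groups.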